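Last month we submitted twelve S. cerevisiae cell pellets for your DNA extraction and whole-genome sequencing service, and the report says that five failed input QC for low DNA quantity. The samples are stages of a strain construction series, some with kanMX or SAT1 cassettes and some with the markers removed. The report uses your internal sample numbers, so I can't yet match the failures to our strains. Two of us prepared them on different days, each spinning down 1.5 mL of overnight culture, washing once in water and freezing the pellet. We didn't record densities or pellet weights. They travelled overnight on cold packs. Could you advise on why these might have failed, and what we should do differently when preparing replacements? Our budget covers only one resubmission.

The likeliest explanation is that those five pellets contained too few cells, although we can't confirm that from the QC result alone. A saturated 1.5 mL YPD culture normally gives ample DNA, but a slow overnight can contain a tenth as many cells or fewer. Were the marked strains grown with antibiotic, and is your SAT1 cassette the maltose-inducible (MAL2) flipper? Strains still carrying it would be our first suspects, as they can grow poorly in nourseothricin broth even if they grow well on plates.

The next possibility is a difference between preparation days, such as a smaller inoculum or cells lost when pouring off the water wash. Stationary cells also resist lysis, so incomplete extraction at our end is possible. Thawing on cold packs may have contributed, but would more likely affect the whole shipment.

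Please send us your order number and tube labels so we can match them to our sample numbers, and hold the replacements until then. Failures that follow antibiotic use would point to growth, while failures that follow the person or day would point to handling. If neither fits, we should review the extraction. We can also check whether any remaining DNA would suit a low-input library.

For the replacements, grow marker-free strains and those with stable markers such as kanMX from a fresh, verified colony in 10 mL of YPD without antibiotic. Measure the OD600 and harvest at about 2 to 3, collecting roughly 20 OD units per pellet (for example, 10 mL at OD 2), subject to the limits in your submission instructions. Give slow cultures longer.

Any strains still carrying the MAL2 flipper may lose it without selection, because that promoter is leaky in S. cerevisiae. Grow those as patches for one to two days on YPD agar with nourseothricin (10 or 75 µg/mL, choosing a dose that stops the parent), then scrape enough into water for the same OD units. PCR with primers flanking the cassette will reveal any shorter excision product.

Wash all samples once, remove the liquid by pipette, check that the pellets look similar in size, and freeze at −80°C. Ship on dry ice early in the week, with a sheet listing strains, labels and ODs.

Since you have only one resubmission, grow enough for three pellets per strain: one to send, one to keep and one to extract yourselves. Check that yield with a fluorometric assay before shipping, because RNA inflates absorbance readings.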